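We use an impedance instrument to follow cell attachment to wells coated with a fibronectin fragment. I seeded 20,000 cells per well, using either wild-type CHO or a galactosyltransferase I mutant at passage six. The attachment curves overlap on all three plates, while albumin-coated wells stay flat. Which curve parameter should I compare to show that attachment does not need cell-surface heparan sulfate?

No curve parameter can show that until you know which cells you seeded. An electrode pools the whole well, and even an early-passage mutant can be largely overtaken by cells making heparan sulfate (HS). If signals add roughly linearly, a parent-like fraction f shrinks the difference to (1 − f) times its true size. All three plates would inherit that error.

Set aside some of each suspension on your next run. Allow an hour in medium after trypsin, then stain with anti-HS antibody 10E4, including a viability dye and a secondary-only tube. Look for a positive population in the mutant's flow histogram. The frequency of this problem is not established, so your own stain has to decide.

If you find one, dilute to 0.5–1 cell per well, verify single colonies microscopically and screen around twenty. Rerun attachment with a negative clone and a positive sibling, freezing both early and restaining with each run.

If the mutant is entirely negative and the parent positive, overlapping curves support HS-independent attachment under these conditions. Until then, they are inconclusive.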